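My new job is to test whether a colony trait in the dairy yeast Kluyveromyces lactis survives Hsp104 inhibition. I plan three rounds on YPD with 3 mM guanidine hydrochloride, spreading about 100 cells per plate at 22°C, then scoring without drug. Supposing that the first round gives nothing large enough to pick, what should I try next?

I'd be interpreting a whole-cell response through one drug's reputation. Any second target contributes too, and can dominate. Ranolazine should shorten mouse cardiac action potentials by blocking a sodium current, yet prolongs them, probably via other currents. Likewise, empty plates could make Hsp104 look essential when guanidine is harming something else.

In baker's yeast, 3 mM is well tolerated at 30°C but can stop sparse wild-type cells forming colonies at 22°C. For K. lactis that's only a lead. I'll test 0, 0.5, 1, 2 and 3 mM at both temperatures, keeping 100 cells per plate, and use 30°C if growth and the trait allow. Before trusting a lower dose, or blaming Hsp104 for poor growth, I'll compare with an untreated HSP104 deletion.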